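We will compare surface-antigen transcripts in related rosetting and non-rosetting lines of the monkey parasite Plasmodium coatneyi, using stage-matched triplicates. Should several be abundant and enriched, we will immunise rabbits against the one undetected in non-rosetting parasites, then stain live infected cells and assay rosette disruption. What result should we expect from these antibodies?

Most reviewers would ask whether developmental age explains the expression differences, but stage matching covers that. My concern is that a single yes-or-no criterion removes candidates before any is tested. Criteria modelled on the ideal positive selectively lose real cases that look less tidy. A pocket-finding score borrowed from soluble proteins, for example, rejects real drug sites in membrane receptors, probably because other sites draw away the simulated probes.

Here the casualty would be an adhesin weakly transcribed in the control. You might then get bright staining without disruption, and wrongly dismiss the whole antigen family. In P. falciparum, a variant exclusive to a rosetting line can stain nearly all mature infected cells while being a passenger, probably displayed with the true adhesin. That evidence is thin, and I cannot say whether P. coatneyi behaves similarly.

Please include every abundant, enriched variant in the first round, even those detectable in the control. Compare their recombinant domains for binding to uninfected erythrocytes, and titrate IgG against each on rosettes, starting with 0.1–100 µg/ml beside irrelevant IgG. The adhesin should show binding and disruption as well as staining.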